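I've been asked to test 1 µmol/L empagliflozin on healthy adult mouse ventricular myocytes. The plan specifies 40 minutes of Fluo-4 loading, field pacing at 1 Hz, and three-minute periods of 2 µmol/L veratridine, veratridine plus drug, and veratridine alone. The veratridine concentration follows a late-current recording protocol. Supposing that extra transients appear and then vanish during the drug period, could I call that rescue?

That concentration was chosen where one pulse has little bearing on the next. My cells will carry their history forward, and in any such system a modest, repeated push can drive things through the state of interest and on into failure.

With no dialysis or voltage control, sodium probably climbs beat by beat and drags calcium up through the exchanger. So I could see a burst of events followed by silence as the cell hypercontracts. If that silence fell in the drug period, I would score death as complete protection.

I need to start a hundredfold lower. About 20 nmol/L can give these paced cells unpaced transients within minutes, and higher doses overload them for good, whatever the channel measurements imply. The evidence for the exact figure is slim, so I'll titrate against the count of peaks between stimuli, going up a little for regular cells and down for deteriorating ones. Then I'll compare the final 50 seconds of each period. I'll call it rescue only if the count drops, paced transients continue, and the extra events return when empagliflozin is withdrawn.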